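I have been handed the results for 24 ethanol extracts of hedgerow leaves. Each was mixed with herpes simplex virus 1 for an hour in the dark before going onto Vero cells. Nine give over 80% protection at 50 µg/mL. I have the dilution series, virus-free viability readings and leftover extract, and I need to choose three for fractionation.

My instinct is to take the three most protective, but that could buy me months of isolating pheophorbide A. This chlorophyll breakdown product can protect at tens of ng/mL, even with dark incubation. At 0.1% of my dose, it supplies 50 ng/mL, possibly the whole effect. It is so common that rejecting every extract containing it would also lose good candidates.

So I need its mass fraction in each extract, by HPLC at 650 nm against a standard. Results differ between labs, so I must check its potency with our virus, cells and lighting. I'll fit three independent runs to P(c) = c^h / (EC50^h + c^h), where h is the slope.

Then c is dose times mass fraction, and excess is measured fractional protection minus P(c). I'll compare at the lowest non-toxic dose giving over 80% protection, diluting further if the prediction nears 100%. The three largest excesses go forward, provided they clear the uncertainty in both measurement and prediction. Excess could still be tannins, and I'll recheck it after partitioning.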